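Mirin is meant to reveal whether cells destroy reversed DNA replication forks: it blocks a nuclease, and any forks that reappear are counted as saved. However, it also affects a competing restart pathway, possibly causing more forks to reverse. A tool that acts twice on one readout has both actions booked as one.

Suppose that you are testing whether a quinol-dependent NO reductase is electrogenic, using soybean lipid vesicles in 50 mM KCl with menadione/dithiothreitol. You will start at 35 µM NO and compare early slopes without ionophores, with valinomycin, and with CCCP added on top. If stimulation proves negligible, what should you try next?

Valinomycin is trusted here as mirin is there. Its intended target is the membrane potential, and its possible second target is the reductase. Whereas mirin may inflate an effect, valinomycin can erase one: it directly slows at least one such enzyme by roughly 30%. An electrogenic enzyme could thus pass for electroneutral, and adding CCCP afterwards leaves the inhibitor in place. Fortunately, you can remove the gradient altogether and examine the side effect by itself.

1. Assay detergent-solubilised enzyme with solvent, each ionophore and their combination, at working concentrations and with your usual donor.
2. Divide each rate by the solvent rate, and choose a protonophore that scores near 1. Begin with 10 µM CCCP.
3. Record separate traces with and without that compound alone, using fresh liposomes that have never met valinomycin.
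4. Follow both traces to exhaustion and compare slopes at the same low NO concentration, usually 5–10 µM. Above roughly 20 µM, substrate inhibition can preferentially depress the uncoupled rate.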